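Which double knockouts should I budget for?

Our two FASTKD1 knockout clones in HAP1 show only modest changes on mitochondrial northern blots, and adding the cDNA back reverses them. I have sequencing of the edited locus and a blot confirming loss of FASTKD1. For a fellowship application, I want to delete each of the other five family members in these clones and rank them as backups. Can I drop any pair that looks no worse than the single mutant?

Best answer: Budget for an expression survey first, because it determines which pairs are informative. Some unedited HAP1 stocks have no detectable FASTKD2. In such a stock, your single mutant already lacks two members, and cutting FASTKD2 should change nothing further. You would rank it last without ever having tested it. Findings vary among labs, and any effect on FASTKD1 phenotypes is unknown, so examine your own parent.

Run RT-PCR and westerns for all six members beside positive-control cells, such as 143B for FASTKD2. Include total lysate, enriched mitochondria and a mitochondrial loading marker. Then probe your clones and rescued cells, since removing FASTKD1 might have pushed a relative up or down.

If FASTKD2 is missing, state that in the application and replace that double knockout with four conditions: parent and FASTKD1 knockout, each given FASTKD2 or empty vector. A smaller gap between parent and knockout after restoration supports compensation. Your existing rescue cannot address this, because it restores only FASTKD1.

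Make doubles with the expressed members, and compare precursors and mature RNA for each transcript before dropping a pair. Relatives can cooperate on one RNA and oppose each other on another.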